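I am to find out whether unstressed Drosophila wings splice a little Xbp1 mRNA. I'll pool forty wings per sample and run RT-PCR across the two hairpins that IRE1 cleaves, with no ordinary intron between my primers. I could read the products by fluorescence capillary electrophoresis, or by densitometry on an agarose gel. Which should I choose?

The capillary should see faint products better. But either way I would be examining what a reaction made from a folded molecule, and assuming that it copied faithfully. Conditions chosen for one transformation can drive another, leaving relatives that look as though they were there all along. I remember that coupling pure amino esters with hot base can give mixed stereoisomers, probably because the base also attacks protons at the stereocentres.

For me, the risk is that PCR turns some unspliced cDNA into a shorter product. That happens with plant bZIP60, where a small false peak lands at the spliced size, probably because of a comparable double hairpin. I don't know that fly Xbp1 does this. If it does, I could report resting IRE1 activity that doesn't exist, and repeats would agree perfectly well.

I'll take the capillary, and amplify fly genomic DNA beside the samples with the same polymerase, cycling and approximate unspliced input. I'll subtract any spliced-size signal, and set my threshold three standard deviations above the mean of those replicates. If template dilutions show that the unspliced peak saturates, I'll abandon percentages and report background-corrected copies against a standard curve of spliced RNA.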